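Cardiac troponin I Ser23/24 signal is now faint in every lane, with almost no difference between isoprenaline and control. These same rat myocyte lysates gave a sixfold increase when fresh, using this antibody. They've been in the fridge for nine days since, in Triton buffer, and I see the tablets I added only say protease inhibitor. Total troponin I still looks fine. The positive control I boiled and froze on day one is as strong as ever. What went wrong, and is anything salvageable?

Almost certainly, phosphatases in the lysates have dephosphorylated the troponin I. Triton leaves PP1 and PP2A active, protease inhibitors don't stop them, and nine days at 4°C is ample time. Intact total troponin I argues against degradation, and your boiled, frozen control shows that the antibody and detection still work.

The fridge lysates can't be rescued for phosphorylation measurements. Adding inhibitors now won't restore the phosphate, and neither longer exposure nor adding PKA will recover the original difference. They remain usable for total troponin I and probably other stable proteins, so aliquot and freeze them. Your fresh result still stands. Look for leftover day-one samples in SDS buffer, snap-frozen cell pellets or the original membrane, which you may be able to reprobe. Otherwise, you'll need to repeat the stimulation.

For the repeat, I'd remove the medium quickly and lyse straight into hot SDS sample buffer, then heat at 95°C for five minutes and sonicate briefly. This kills the phosphatases and also dissolves the myofilaments, which matters because much of the troponin I stays in the pellet after Triton extraction. Avoid lengthy washes after isoprenaline, as phosphorylation starts reversing once the agonist is gone. If you need a BCA assay, leave out the dye and reducing agent until you've taken an aliquot.

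If you need native lysates, use ice-cold Triton buffer with your protease tablets plus a phosphatase cocktail covering serine/threonine enzymes. A usual mix is 50 mM sodium fluoride, 10 mM beta-glycerophosphate and 5 mM sodium pyrophosphate, with 100 nM calyculin A for strong PP1 and PP2A inhibition. Orthovanadate alone won't protect these serines. Boil a portion in sample buffer immediately, before spinning, and keep everything in single-use aliquots at −80°C.

Run your day-one positive control beside the new samples to link the experiments. If myocytes are plentiful, snap-freeze a spare pellet from each condition too, so a lost lysate doesn't cost another isolation.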